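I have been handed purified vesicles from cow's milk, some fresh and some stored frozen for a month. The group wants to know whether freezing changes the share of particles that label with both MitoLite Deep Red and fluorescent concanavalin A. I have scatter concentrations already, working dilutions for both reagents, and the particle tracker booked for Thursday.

My instinct is to save time with one addition, since ConA binds sugars and MitoLite has a different target. But that tells me nothing about whether they interfere. Added together, they can leave MitoLite barely detectable. I could get almost no double positives in either group and wrongly conclude that freezing does nothing.

So MitoLite goes in alone, under foil at room temperature. I'll guess an hour, then add ConA without a wash and wait a second hour before diluting.

I can't assume this carries over to milk, because the evidence covers very few vesicle sources and the mechanism is unknown. I'll first divide one prep into unstained, each dye alone, both at once and MitoLite first, keeping volumes, concentrations and dye exposure times alike.

What number decides it? For each color, I need fluorescent counts over scatter counts, expressed relative to the single stain. If that ratio falls below one by more than my replicates vary, I'll try less ConA or a longer wait. I'll check frozen material too, since unequal losses could pass for a storage effect.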